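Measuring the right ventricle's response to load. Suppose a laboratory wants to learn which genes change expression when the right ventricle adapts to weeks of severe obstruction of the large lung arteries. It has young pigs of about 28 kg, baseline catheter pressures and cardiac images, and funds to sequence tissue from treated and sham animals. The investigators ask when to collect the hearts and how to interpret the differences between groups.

The comparison depends first on a load that lasts. Injected autologous clot dissolves, while beads, even with short silk fragments, usually produce only mild hypertension. Sequencing those hearts would answer a different question.

Use sterile size 0 silk cut to 15 cm. At this length it forms durable plugs in the main and lobar arteries, probably by tangling, and requires no clot, beads or drugs. Flush strands individually through a pulmonary arterial sheath with saline, using 15–30 per session. Treat the left lung, the right and the left again at weekly intervals, keeping the right cranial lobe open. End the successive sessions when mean pulmonary pressure passes 40, 45 and 50 mmHg, or earlier for falling cardiac output, mean systemic pressure below 60 mmHg or complete occlusion. Allow for deaths from acute right ventricular failure.

Collect hearts four weeks after the final session. Experience with this preparation is narrow, so first confirm a mean pressure near 50 mmHg. Interpret expression changes as compensated adaptation, remembering that silk also provokes inflammation.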